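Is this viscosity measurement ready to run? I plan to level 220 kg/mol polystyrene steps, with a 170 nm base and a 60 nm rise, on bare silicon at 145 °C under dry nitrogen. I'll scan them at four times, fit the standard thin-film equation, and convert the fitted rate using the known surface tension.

Most people would ask about oxidation during annealing, but your nitrogen takes care of that.

The subtler question is that your equation imposes a condition instead of measuring it: the melt must not slide at the wall. When an imposed condition is false, the fitted parameter absorbs the error. On smooth amorphous fluoropolymer, polystyrene above roughly 100 kg/mol has a slip length of 300–350 nm even in slow levelling. That scale comes from monomer size times monomers between entanglements, with tens of nanometres confined to short chains. A film like yours would seem about six times too fluid there.

That error needs a surface on which the melt slides, however, and yours is bare silicon. Zero slip is the appropriate condition for polystyrene on it, which is why it serves as the reference substrate. Go ahead as planned. Enter the measured thicknesses, fit surface tension over viscosity to your four profiles, and divide the surface tension by that value.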